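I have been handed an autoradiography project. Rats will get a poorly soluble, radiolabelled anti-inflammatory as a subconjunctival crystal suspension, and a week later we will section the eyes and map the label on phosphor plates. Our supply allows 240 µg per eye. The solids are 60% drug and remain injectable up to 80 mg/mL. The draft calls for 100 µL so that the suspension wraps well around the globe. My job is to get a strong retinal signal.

The plate can only record label that is still in the retina after a week, so I should think about delivery first. Wrapping the globe gains scleral area, but it also puts crystals beside more conjunctival vessels and lymphatics, and a large bleb may leak. At a fixed dose, a compact deposit can leave several times more drug in the retina. Changing the detector does not change that.

My minimum volume is dose/(loading × maximum solids), or 240 µg/(0.6 × 80 µg/µL), which is 5 µL. I'll count test ejections to check for settling and dead-space losses, then inject posteriorly and swab for reflux.

The support for this is narrow, and the clearance explanation is unproven. I'll therefore give some rats the same solids diluted with saline to 100 µL, choosing a plate exposure long enough for their probably fainter sections. Sampling across the whole retina will stop a local hot spot from misleading me. I must also keep choroidal signal out of my retinal outlines and remember that the label includes metabolites.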